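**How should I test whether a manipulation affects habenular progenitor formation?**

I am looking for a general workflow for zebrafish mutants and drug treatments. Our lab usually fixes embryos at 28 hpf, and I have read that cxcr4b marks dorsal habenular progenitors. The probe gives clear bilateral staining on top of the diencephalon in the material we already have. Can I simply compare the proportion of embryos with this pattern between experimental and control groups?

**Best answer**

That comparison can give identical proportions even if one group has no habenular progenitors. The pineal sits between the habenulae, and its projection neurons form two cxcr4b-positive groups that account for most of the pattern you see. Genuine habenular expression is barely starting at 28 hpf. Many normal embryos lack it, and the rest have a few cells on the left.

The first two steps below make the biggest difference.

1. **Collect at about 36 hpf.** Habenular cxcr4b should be obvious in virtually all stage-matched control siblings. If it is not, you cannot interpret a negative embryo.
2. **Separate the structures.** Use fluorescent in situ hybridisation, anti-HuC/D and a nuclear counterstain, with confocal imaging from above. Draw the pineal boundary and give each neighbouring habenula its own score. Rely on anatomy, as HuC/D is found in neurons of both.
3. **Follow up at 48 hpf.** Stain for brn3a, a marker of post-mitotic habenular neurons, and disregard the adjacent tectal domain.
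4. **Investigate partial losses.** The nuclear channel shows whether there is less tissue or less expression per cell. Assess the upstream genes pax6a, neurog1 and neurod4 inside that region, since the brain overall may look normal.
5. **Inspect the internal controls.** Surviving cxcr4b in the retina, brn3a in the tectum and HuC/D in the pineal argue against a bad stain or broadly failed neurogenesis. Bear in mind that some mutations affect the pineal as well.

When both habenular markers disappear, an early progenitor defect is likely. When cxcr4b is normal but brn3a drops, suspect a later step. You will need extra time points and assays to choose between failed specification, delay and cell death.

The schedule assumes about 28.5°C and is based on few embryos, so check it against your controls and adjust for slow development. It does not cover the separately derived ventral habenula. Describe your existing material as showing probable pineal expression, with habenular progenitor status unresolved.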